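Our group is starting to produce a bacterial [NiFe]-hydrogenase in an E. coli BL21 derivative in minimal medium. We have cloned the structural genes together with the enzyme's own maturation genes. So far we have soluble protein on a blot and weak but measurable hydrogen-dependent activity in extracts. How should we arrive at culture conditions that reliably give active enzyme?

Your central task is a nickel titration. BL21 takes up nickel poorly, yet a borrowed dose can be too high or too low. Cupriavidus necator soluble hydrogenase in M9 autoinduction needs just 1 µM, and 25–100 µM adds nothing or lowers activity. Its IPTG-induced regulatory hydrogenase can benefit up to 100 µM even with a permease. The difference is unexplained.

1. Estimate minimum demand in µM by dividing yield in mg/L by mass in kDa. For 20 mg/L of a 100 kDa complex holding one nickel, that is 0.2 µM. Incomplete uptake raises the real requirement.

2. Confirm that HypA and HypB are present. For the soluble enzyme, extra nickel only partly makes up for their absence. It also cannot reproduce the two- to threefold benefit of a permease such as HoxN1.

3. Allow slow maturation. IPTG may give inactive soluble enzyme, so for that type use M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Grow at 22–25°C for 36–40 hours. Sample several times, because harvesting hours late can cost most of the activity.

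4. Grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, and track growth.

5. Assay every culture. For the soluble enzyme, break cells under argon with 50 mM succinate and follow H2-dependent NAD+ reduction with 5 µM NADH present. U/mg equals (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein).

6. Adopt the lowest dose that gives the maximum. Good soluble enzyme extracts reach about 2–3 U/mg, or 4–7 with the permease. If you fall far short, revisit induction, harvest and lysis too.

Both 1 and 100 µM rest on limited evidence, and experience varies among labs, so rely on your own series. Repeat it if you move to rich medium, which binds nickel.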